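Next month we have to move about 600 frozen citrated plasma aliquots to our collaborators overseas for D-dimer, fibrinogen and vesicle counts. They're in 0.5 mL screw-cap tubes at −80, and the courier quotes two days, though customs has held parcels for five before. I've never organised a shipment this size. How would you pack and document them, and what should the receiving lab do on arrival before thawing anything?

I'd use a specialist courier that replenishes dry ice during customs holds, pack for at least seven days, and send two consignments, the second after the first arrives safely. Split sister aliquots between them and keep a reserve if possible.

- Use about eight prechilled 81-place cryoboxes in total, sealed in leakproof secondary packaging with absorbent, rated to 95 kPa for UN3373.
- Allow roughly 25 to 30 kg of dry ice per thick-walled, vented shipper, confirming its rated hold time. Put a dry-ice-rated logger among the samples.
- Have someone with IATA training classify and pack them. Use "Exempt human specimen" if pathogens are minimally likely, or otherwise UN3373 Category B. Dry ice needs UN1845, a Class 9 label and its net weight either way.
- Arrange the transfer agreement, ethics coverage, permits and customs invoice now, and have the recipient's broker check them. Email a coded manifest with box maps, and dispatch on a Monday.

On arrival, the lab should photograph the remaining ice, move the boxes straight to −80 °C, download the logger and check the inventory on dry ice. Anything that warmed should be quarantined.

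Carbon dioxide can enter tubes and acidify plasma, so they should leave them at −80 °C for about four days to let it disperse. They should then thaw at 37 °C for about five minutes, mix gently and plan all three assays around one thaw, since refreezing alters vesicle counts.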